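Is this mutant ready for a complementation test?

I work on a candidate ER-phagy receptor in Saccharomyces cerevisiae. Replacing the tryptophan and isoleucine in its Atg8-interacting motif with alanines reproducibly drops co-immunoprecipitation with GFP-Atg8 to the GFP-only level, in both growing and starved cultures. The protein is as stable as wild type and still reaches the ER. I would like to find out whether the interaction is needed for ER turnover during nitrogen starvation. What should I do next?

Best answer: Most people would put that allele into the receptor knockout and follow cleavage of a GFP-tagged ER protein, and that is the right experiment here.

The time to hesitate is when a cell has several ATG8 proteins and you have checked only one. In human cells, two alanines can remove LC3B binding while sparing most of the other five interactions, so successful rescue may simply reflect the binding that remains. There you would make an additional construct lacking the motif and the residues just after it, and compare both mutants across all six paralogs.

Budding yeast has a single Atg8, and you have already shown loss of binding to it under your assay conditions. No untested paralog is available to compensate.

Express wild type, the mutant and an empty vector in the knockout, using the native promoter. Starve the cells and blot for GFP over time, dividing free GFP by total GFP signal in each lane. Include an atg1 deletion strain to define autophagy-independent background. Reduced cleavage with your mutant would support a requirement for Atg8 binding.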